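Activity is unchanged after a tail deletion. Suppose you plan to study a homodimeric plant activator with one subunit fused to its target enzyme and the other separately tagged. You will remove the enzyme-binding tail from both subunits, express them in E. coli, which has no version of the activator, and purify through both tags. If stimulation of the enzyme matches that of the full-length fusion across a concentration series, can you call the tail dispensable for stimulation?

Yes. Normal activity deserves suspicion when a tail has been removed from one subunit while full-length subunits remain in the sample. Tethered MglA–MglB, for example, partly falls apart when only its fused subunit loses the partner-binding region. Full-length dimers appear and GDP release stays nearly normal, conceivably with those dimers providing the missing piece. With a one-sided deletion like that, you need to verify composition under assay conditions before assigning a role to either subunit.

Here both subunits are truncated and the host contributes no copy. However the chains might sort themselves, none of the resulting species has a tail, so whatever stimulation you measure takes place without one. The concentration series also guards against a match that holds only at one saturating dose.

Run the ordinary comparison with the full-length fusion, using matched concentrations, replicates and an enzyme-only baseline. If the curves agree, report that the tail is dispensable for stimulating the enzyme in this fusion.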